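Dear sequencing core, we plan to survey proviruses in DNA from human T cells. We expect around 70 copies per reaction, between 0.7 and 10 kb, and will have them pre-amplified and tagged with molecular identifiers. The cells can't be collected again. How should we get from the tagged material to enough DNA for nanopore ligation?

You need heavy amplification of a mixture whose members copy unequally. People tend to plan for this by multiplying a guessed handicap through every cycle, which inflates the guess and ignores any effect of interrupting the reaction. For your sample, that arithmetic would write off the 10 kb proviruses and send you to a preparative gel, where scarce molecules would be lost.

We suggest keeping the mixture intact. Four ten-cycle rounds provide enough for a library while preserving your size range, probably helped by replenished reagents and the removal of primer artifacts. Start with all the tagged product, using LongAmp Taq, universal primers and ten-minute extensions at 65°C. Between rounds, purify with 1.0× beads, elute in 30 µl, and carry 10 µl into fresh mix. Send us a picture of the final gel, and we'll discuss fractionation only if it lacks long bands.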